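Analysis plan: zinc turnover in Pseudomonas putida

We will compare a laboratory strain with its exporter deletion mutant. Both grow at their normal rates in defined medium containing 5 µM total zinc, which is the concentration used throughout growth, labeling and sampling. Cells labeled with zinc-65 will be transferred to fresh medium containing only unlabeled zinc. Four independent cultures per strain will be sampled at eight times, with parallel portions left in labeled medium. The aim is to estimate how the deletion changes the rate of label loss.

We will use a conventional exponential analysis. Chase concentration complicates such comparisons when added metal approaches a strain's inhibitory concentration and accumulates, inhibiting the cells or diluting their tracer in a swollen internal pool. Here the transfer changes only the isotope. Both strains remain at the zinc concentration in which they already grow normally, so the chase imposes no extra load. No tolerance titration or additional chase doses are needed.

1. We will subtract filter blanks and correct counts to a common date for radioactive decay. Counts will be expressed per volume of culture, so that cell division is not mistaken for release.

2. We will measure the starting load immediately after transfer and record biomass at that time.

3. Each culture will be fitted separately to C(t) = C0 × exp(−kt). We will inspect the residuals, and if a single exponential fits poorly, we will say so and rely on the fraction retained.

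4. The initial rate will be calculated as k × C0 and divided by starting biomass. We will compare the fitted C0 with the measured load and flag overestimates, because they inflate this rate.

5. We will calculate the fraction of label retained at the final time. The portions left in labeled medium will be plotted alongside as unchased controls.

6. The primary comparison will be the ratio of mutant k to parental k, with a 95% confidence interval calculated from the log-transformed values. The independent culture will be the unit of replication. Initial rates and retained fractions will be secondary outcomes.

7. Rates will be reported as net label loss, because some released tracer may be taken up again.

A ratio below one, with an interval that excludes one, will be read as slower zinc label turnover in the mutant at 5 µM zinc.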